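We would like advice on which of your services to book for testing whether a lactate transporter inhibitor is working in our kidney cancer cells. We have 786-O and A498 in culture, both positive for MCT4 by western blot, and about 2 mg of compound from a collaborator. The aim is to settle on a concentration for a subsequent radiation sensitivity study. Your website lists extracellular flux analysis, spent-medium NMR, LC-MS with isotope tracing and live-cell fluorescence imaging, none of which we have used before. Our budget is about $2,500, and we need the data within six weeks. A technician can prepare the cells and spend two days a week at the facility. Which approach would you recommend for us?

I would book unlabelled LC-MS for an intracellular lactate dose response, plus spent-medium NMR. Trapped lactate can drive export through the remaining transporters, so a working inhibitor may barely change medium lactate. This varies between lines, so check both of yours. Flux analysis can overstate lasting inhibition, and tracing is unnecessary.

1. In week one, prepare 10 mM DMSO aliquots, get quotes and blot for MCT1, which can mask MCT4 inhibition.
2. In weeks two and three, test vehicle and five concentrations spanning your collaborator's IC50, in triplicate. Use dialysed serum, include cell-free blanks, collect medium at six and 16 hours, then extract quickly and count parallel wells. Limit NMR to vehicle and two doses.
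3. In weeks four and five, spend roughly a third of the budget imaging intracellular pH at those doses. How fast it rises after lactate loading and rapid washout measures transport directly.

Choose the lowest concentration giving near-maximal transport inhibition without toxicity, ideally without lowering resting pH, which itself slows glycolysis. If transport barely changes, retest with an MCT1 inhibitor added.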